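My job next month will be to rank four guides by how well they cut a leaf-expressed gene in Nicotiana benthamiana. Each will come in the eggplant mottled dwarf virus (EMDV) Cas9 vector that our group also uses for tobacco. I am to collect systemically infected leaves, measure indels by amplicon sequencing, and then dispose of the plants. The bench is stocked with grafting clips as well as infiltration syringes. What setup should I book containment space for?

I remember that tobacco needs extra work because it is hard to inoculate directly. There I would use it as the rootstock under an N. benthamiana scion, which gives roughly triple the leaf editing of the reverse graft, and double my shoot numbers for regeneration.

But my target plant is N. benthamiana itself. Direct inoculation already gives systemic infection and efficient editing, so a graft would only add time. My endpoint is the leaf reading, so no regeneration allowance applies either. I'll agroinoculate intact plants as usual and rank the guides by leaf indel frequency.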